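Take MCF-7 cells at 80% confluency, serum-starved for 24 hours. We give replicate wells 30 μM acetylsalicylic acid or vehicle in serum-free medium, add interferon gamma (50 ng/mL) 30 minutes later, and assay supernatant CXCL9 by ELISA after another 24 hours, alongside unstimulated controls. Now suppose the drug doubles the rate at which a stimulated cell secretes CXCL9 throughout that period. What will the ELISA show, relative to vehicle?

Let's start with what the ELISA measures: the CXCL9 that accumulates over 24 hours, minus whatever is lost. If each cell secretes twice as fast throughout, the total doubles, even with a lag after interferon gamma. We only lose that ratio if cell numbers, recovery or detection differ between the arms.

Could aspirin change the number of living cells? Its growth-inhibitory and toxic effects generally need millimolar concentrations, and we have 30 μM. Our cells are also starved and fairly confluent, so there is little proliferation to alter. Starvation and interferon may cost us some cells, but both arms share them. To erase a doubling, we would need about half as many cells over the secreting period, which is implausible here.

Next we have the surfaces. CXCL9 is strongly basic, and without serum some will stick to wells, tubes and cell-surface glycosaminoglycans. Losing a constant fraction leaves our ratio intact. Saturable binding could inflate it if secretion were very low, but with strong interferon stimulation and identical handling, we would expect a modest distortion at most.

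Finally, what else do the drug and its solvent do? Aspirin can acetylate lysines, so it could in principle mask an antibody epitope or modify the interferon. We would need a large fraction modified, whereas this reaction is slow at 30 μM and competes with hydrolysis. The resulting salicylate and acetate are far too dilute to shift the buffered medium's pH, and they reach the ELISA only during capture, before being washed away. The solvent is matched by our vehicle control.

So we should see about twice as much CXCL9 in the stimulated aspirin wells as in the stimulated vehicle wells, with unstimulated controls near or below detection. That ratio applies to concentrations read within the standard curve, after subtracting any baseline, rather than to raw absorbances.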